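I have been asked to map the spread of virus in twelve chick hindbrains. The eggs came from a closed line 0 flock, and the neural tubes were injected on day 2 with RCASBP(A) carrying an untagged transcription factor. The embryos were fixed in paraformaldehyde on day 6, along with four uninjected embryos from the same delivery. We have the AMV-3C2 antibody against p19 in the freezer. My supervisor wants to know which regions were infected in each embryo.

Before using p19 as my marker, I need to ask whether anything besides the vector could make it. In ordinary chickens, something can. Nearly all carry endogenous subgroup E proviruses, and some of these express Gag, even in specific pathogen free flocks. The staining differs between flockmates and can form little columns that resemble infected clones. With such eggs, four negative controls would not clear the injected embryos, and I would detect the subgroup A envelope instead.

These eggs, however, are line 0, which was bred to lack those loci. That source of Gag is absent, so the customary stain will answer the question. I will go ahead as follows.

1. I will cryoprotect the hindbrains in sucrose, embed them and cut serial cryosections, keeping track of order and orientation.
2. I will block and permeabilize the sections, then incubate them with AMV-3C2 overnight at 4°C at our usual working dilution.
3. After washing, I will apply a fluorescent anti-mouse secondary and a nuclear counterstain, wash again and mount.
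4. In the same run, I will include known infected tissue to show that the stain works, the uninjected embryos to set the background, and a secondary-only slide to reveal nonspecific binding.
5. I will image everything at the same settings, taking care not to count autofluorescent blood cells, and outline the p19-positive regions against anatomical landmarks.
6. I will check expression of the transcription factor on neighboring sections, because a viral protein shows infection without proving that the insert is expressed.

I can then report the p19-positive regions as infected, stating the chicken line in the methods. There is no reason to order an envelope antiserum or make a gp85 probe for this job.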